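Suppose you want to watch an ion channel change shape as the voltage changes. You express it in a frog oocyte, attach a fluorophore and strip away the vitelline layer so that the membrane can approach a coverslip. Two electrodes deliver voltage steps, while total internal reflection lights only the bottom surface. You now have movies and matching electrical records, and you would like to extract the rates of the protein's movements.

Most people would use very clean glass, perhaps blocked with albumin, and fit the traces, but those rates can reflect how slowly the bottom surface charges. All its current must squeeze through the cleft beneath the cell.

The charging time is roughly ρCa²/(6h), with saline resistivity ρ, capacitance per area C, contact radius a and cleft height h. For a radius of 200 micrometres, five nanometres of cleft implies around ten milliseconds, and fifty implies around one. Height is what you need, and albumin supplies almost none.

So you support the membrane on a watery, conducting polymer, within the hundred or so nanometres that you can illuminate. Surprisingly, the polycation polyethylenimine does the job. Take the 750,000 molecular weight material, leave it on cleaned glass at about 8.6 milligrams per millilitre of saline for thirty minutes, rinse repeatedly and add your oocyte.

We cannot say that this is the best coating, or exactly how thick it is. Always confirm with a fast voltage dye that the underside charges several times faster than your protein moves.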